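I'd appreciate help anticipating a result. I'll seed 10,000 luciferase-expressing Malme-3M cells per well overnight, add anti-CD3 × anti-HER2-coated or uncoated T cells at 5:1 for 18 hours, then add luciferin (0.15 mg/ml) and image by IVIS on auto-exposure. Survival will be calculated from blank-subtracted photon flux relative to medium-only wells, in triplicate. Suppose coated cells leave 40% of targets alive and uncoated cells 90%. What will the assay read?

Firefly luciferase needs ATP, so light comes from living targets. Killed cells stop contributing, and the T cells carry no reporter. The ratio will track survival provided that the signal stays proportional to cell number across your wells.

Saturation or background could bend that relationship, but you are comparing roughly 4,000 to 10,000 cells, or somewhat more after growth, which is only a 2.5-fold range. Luciferin at 0.15 mg/ml is about 0.5 mM, a standard concentration that so few cells will not appreciably deplete during imaging. Auto-exposure keeps the camera below saturation, and photon flux is corrected for exposure time. At the low end, several thousand cells with ordinary reporter expression are far brighter than the blank, which you are subtracting anyway. Neither limit should distort these readings.

Coated-cell wells will give about 40% of the medium-only flux and uncoated-cell wells about 90%, with ordinary scatter among triplicates. The assay will therefore read roughly 60% killing with coated T cells and 10% with uncoated T cells.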